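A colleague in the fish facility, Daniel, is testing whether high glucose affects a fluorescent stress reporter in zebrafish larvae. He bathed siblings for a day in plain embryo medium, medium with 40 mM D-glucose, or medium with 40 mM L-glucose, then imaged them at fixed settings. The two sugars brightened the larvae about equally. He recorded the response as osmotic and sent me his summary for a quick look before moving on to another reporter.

Repeat the experiment with an equimolar sorbitol group, and withdraw the word "osmotic" until it is done. L-glucose tests whether the sugar has to be metabolized. It cannot isolate osmolarity, because it is a reducing sugar just like D-glucose and may provoke the same response by a nonosmotic route. Daniel's images fit either explanation, so he could be abandoning a reporter that really responds to glucose.

I suggested the following procedure.

1. Divide each clutch among plain medium (W) and medium containing 40 mM sorbitol (S), L-glucose (L) or D-glucose (D). Sorbitol supplies the extra solute without being a reducing sugar. Run all four together, because a sorbitol group added later would be confounded with clutch and day.
2. Keep age, exposure time and imaging settings identical, and replicate across dishes and clutches.
3. From the group means, calculate S − W for the osmotic part, L − S for the nonosmotic part common to both glucoses, and D − L for the part peculiar to D-glucose. These sum to D − W, but the labels assume that the effects add. Attach a confidence interval to each.
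4. Compare each glucose directly with sorbitol. Finding no significant difference between sorbitol and plain medium proves little.
5. Read the pattern. Similar responses to all three solutes point to osmolarity. Responses to both glucoses alone favor an action of glucose that needs no metabolism. A response confined to D-glucose suggests metabolism or stereospecific recognition.
6. If sorbitol is ambiguous, add a chemically unrelated osmolyte at matched osmolarity. The design assumes that sorbitol imposes a comparable osmotic load, and microbes in the dish may consume it.

Evidence for L-glucose activity is limited and varies with the readout, so these groups are how Daniel finds out whether it applies to his fish. Even a clear result will not identify a mechanism.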